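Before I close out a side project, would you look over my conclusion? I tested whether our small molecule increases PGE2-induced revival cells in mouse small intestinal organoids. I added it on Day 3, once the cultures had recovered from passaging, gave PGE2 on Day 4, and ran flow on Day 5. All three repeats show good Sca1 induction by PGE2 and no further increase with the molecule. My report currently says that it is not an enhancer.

Your data support a narrower sentence: "Addition on Day 3 gave no enhancement, and the early period of YAP activity was not tested." The recovery you waited out includes about 72 hours of spontaneous YAP signaling, which some enhancers may need because they cannot start it themselves. PGE2 works even afterward, so your controls would look just as good if this were a false negative.

Repeat at the same concentration with two schedules from one plating. Start one on Day 1 and the other on Day 3. In both, give molecule or vehicle for 24 hours, then refresh with or without PGE2 for another 24. Each schedule needs its own age-matched controls and 500 µM melatonin wells, which should show enhancement early.

For every repeat, calculate (both agents − PGE2 only) − (molecule only − vehicle) from the live-cell Sca1+ percentages. Measure Clu, active YAP and YAP targets too.

A positive value only on the early schedule would suggest that your molecule sustains YAP. Melatonin is the sole precedent, so yours may still be inactive, but find out before closing the project.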